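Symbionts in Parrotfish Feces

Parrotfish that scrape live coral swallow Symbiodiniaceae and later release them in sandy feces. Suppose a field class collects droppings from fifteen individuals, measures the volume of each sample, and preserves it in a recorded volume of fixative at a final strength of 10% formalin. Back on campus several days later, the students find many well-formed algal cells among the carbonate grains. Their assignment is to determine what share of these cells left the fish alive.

A quick tally of well-formed cells would probably put the living share too high, because a symbiont can die without losing its outline. The preserved material holds better evidence. Symbiodiniaceae fixed alive in 10% formalin reportedly continue to resist brief staining with trypan blue, while those that died beforehand turn blue. Shape therefore serves to identify a cell, and dye serves to classify it.

Support for this is limited, so begin by fixing healthy and heat-killed symbionts, separately and in known mixtures. Store and process them like the feces. Healthy cells should remain brown, killed cells should stain, and mixtures should read as prepared. Use these controls to tune staining and homogenization. Report mere intactness only if they cannot be told apart.

With formalin fumes contained, homogenize each sample for about five seconds. Filter it through 120 µm nylon mesh followed by 20 µm mesh. Combine three parts filtrate with two parts 0.4% trypan blue, for a final 0.16%, and allow a consistent five minutes.

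Perform eight hemocytometer counts in brightfield with a 20× objective. Include round cells of roughly 6–12 µm that show organelles and a conspicuous pyrenoid or accumulation body, and verify them at greater magnification. Record each as golden-brown or blue, then calculate:

Fraction alive at fixation = brown/(brown + blue).

For live cells per milliliter of feces, multiply the brown-cell concentration in the chamber by the combined dilution. A fourfold dilution in fixative, for example, gives 4 × 5/3. Each fish is one replicate. Samples lacking cells stay in density averages as zeros, although their fraction is undefined.

The result does not measure survival through the gut, since fully digested cells are never counted, and demonstrating growth requires unfixed cells. Nor should the procedure be assumed to suit other organisms, other fixatives or long-stored collections.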